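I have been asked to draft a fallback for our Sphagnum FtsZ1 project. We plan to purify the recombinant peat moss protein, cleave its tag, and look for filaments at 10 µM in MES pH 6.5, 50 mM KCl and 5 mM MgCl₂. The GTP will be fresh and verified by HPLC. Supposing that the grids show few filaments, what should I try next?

Spoiled nucleotide would be everyone's first guess, but the HPLC check covers that. What nobody will have verified is that a recipe inherited from bacterial work suits this protein. If an inherited recipe lies far outside a protein's soluble range, small adjustments all fail together, since none leaves any free subunits to work with.

I could thus try pH 7, then 7.5, then extra potassium, and wrongly decide that Sphagnum FtsZ1 cannot polymerise alone.

Those very moves would fail with Physcomitrella FtsZ1-2 and FtsZ2-1, which aggregate at neutral pH and precipitate as KCl rises. Neither the stroma nor Arabidopsis is a good guide to them. Their GTP-dependent assembly works in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, without sodium. The evidence is thin and has no explanation, so for Sphagnum it is only a lead.

My fallback will be a small fresh preparation, lysed in glycine-KOH at pH 9.5 with modest KCl and glycerol. I will split it between the MES and pH 10 buffers, centrifuge, and compare soluble protein. Then I will examine the better sample on grids, with and without 5 mM GTP.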